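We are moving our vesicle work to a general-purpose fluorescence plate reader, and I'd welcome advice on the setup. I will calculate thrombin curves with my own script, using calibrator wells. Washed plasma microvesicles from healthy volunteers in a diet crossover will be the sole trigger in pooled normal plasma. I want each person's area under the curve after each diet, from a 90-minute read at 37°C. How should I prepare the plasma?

Your script can't measure the full area of an unfinished curve. In calibrated automated thrombography, the plasma's tissue factor pathway inhibitor (TFPI) leaves most healthy-donor vesicle curves unfinished, even without corn trypsin inhibitor. Changing readers won't remove that damping.

Omit corn trypsin inhibitor and also preincubate the plasma, including that for calibrators, with blocking anti-TFPI antibody. One C-terminal antibody works at 100 µg/mL for 15 minutes at 37°C. Skip phospholipid to preserve diet differences. Confirm on your reader that the weakest sample finishes and treated plasma without vesicles stays flat, then measure both diet periods.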